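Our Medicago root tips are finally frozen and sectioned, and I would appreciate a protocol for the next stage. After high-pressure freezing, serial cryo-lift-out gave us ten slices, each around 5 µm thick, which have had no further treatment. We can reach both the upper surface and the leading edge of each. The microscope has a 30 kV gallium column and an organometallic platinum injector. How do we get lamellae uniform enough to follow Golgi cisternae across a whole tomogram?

You will need two platinum depositions, with a polish between them. The first is the easiest to overlook and the one to insist on. Without it, the polishing beam passes through exposed tissue at the top and appears to extend its bumps into furrows down the leading face. A coat on that face protects unevenly, leaving thick and thin stripes known as curtains. Low-current polishing does not adequately cure this, and coating the rough face head-on still leaves gaps.

1. **Secure the slices.** All ten must be firmly fixed to the grid.
2. **Cover the tops.** Deposit platinum for around 20 seconds with the grid at right angles to the injector.
3. **Polish through the cover.** With the grid at right angles to the ion beam, run a cleaning cross-section on each leading face at 30 kV and 1 nA, setting the depth near 4 µm.
4. **Look at the result.** Furrows should send you back to examine the top layer before you consider less current.
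5. **Protect the faces.** At a milling angle near 10°, deposit for around 60 seconds.
6. **Reduce the thickness.** Use 1 nA down to 2 µm, 0.5 nA to 1.4 µm, 0.3 nA to 800 nm, and 0.1 nA to 500 nm.
7. **Complete the lamellae.** Use 50 pA to reach 150–200 nm, with 0.4–0.8° of overtilt so the back thins evenly.

Injectors deposit at different rates, so tune both times on your least valuable slice. The top layer should outlast the polish, and a little front coating should remain at the end.

The benefit has not been quantified, and not all laboratories see it. Judge that slice by cryo-TEM before committing the other nine. You want an uninterrupted platinum rim and few stripes. If stripes trail from holes in the rim, revisit steps 2 to 5.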